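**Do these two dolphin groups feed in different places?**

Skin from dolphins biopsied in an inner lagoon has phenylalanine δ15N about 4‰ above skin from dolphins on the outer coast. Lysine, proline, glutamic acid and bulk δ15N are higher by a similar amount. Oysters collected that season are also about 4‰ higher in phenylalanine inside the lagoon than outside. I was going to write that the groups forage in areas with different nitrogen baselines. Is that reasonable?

**Best answer:** Yes, and your oysters are the strongest reason.

High phenylalanine can mislead when cetaceans share the same waters but eat at different levels. It appears to become enriched through feeding, so regular mammal-eaters can sit a couple of per mil above their fish-eating neighbors without going anywhere else. The evidence for that is limited and varies between datasets, which is why it needs checking locally.

You already have that check. Oysters stay put and feed near the bottom of the food web, and yours show the whole offset. The difference therefore exists before any nitrogen reaches a dolphin, leaving essentially nothing for diet to explain. The parallel rise in the other amino acids fits the same reading.

Go ahead with the usual analysis. Calculate the lagoon-minus-coast difference in phenylalanine for dolphins and for oysters, give a confidence interval for each, and plot them together. Describe the groups as foraging on different nitrogen baselines. Just confine the claim to the months before sampling, since skin cannot establish year-round residency.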